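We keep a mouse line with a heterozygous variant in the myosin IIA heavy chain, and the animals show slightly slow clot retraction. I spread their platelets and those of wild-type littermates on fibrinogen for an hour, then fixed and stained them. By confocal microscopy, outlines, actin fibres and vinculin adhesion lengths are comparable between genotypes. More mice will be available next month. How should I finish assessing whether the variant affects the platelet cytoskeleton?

Your images leave a partial defect open, because platelets can assemble ordinary-looking fibres and adhesions with much reduced myosin activity. Examine how densely those structures are filled.

Process each littermate pair together under identical settings, sampling 20 to 50 platelets per mouse blind. With STED, measure phalloidin across bundles and divide the integrated signal above background by the half-maximum width. Also record each cell's median myosin IIA cluster intensity using a common threshold. With STORM on separate coverslips, identify vinculin nanoclusters inside adhesions by DBSCAN, trying a 17 nm radius and 15 points first. Calculate their area and their localisations per unit area. Treat the mouse as the replicate.

Looser packing would appear as weaker actin signal per width, fainter myosin clusters and broader, more thinly populated vinculin clusters.

That pattern comes from limited drug-based evidence and needs separate validation for mice and inherited variants. Include wild-type platelets with and without 3 µM blebbistatin, and measure traction on microposts. Check myosin abundance too, since lower expression alone could dim the clusters.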